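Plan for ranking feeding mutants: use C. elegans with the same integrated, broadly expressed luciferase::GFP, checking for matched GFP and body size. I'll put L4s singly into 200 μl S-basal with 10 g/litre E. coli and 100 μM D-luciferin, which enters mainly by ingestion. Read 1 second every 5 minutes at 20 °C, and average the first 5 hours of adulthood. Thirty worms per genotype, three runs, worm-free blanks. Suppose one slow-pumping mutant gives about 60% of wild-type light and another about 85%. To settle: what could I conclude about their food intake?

Light depends on the amount of luciferase and the luciferin reaching it. Matched GFP and body size take care of the enzyme, and averaging the first 5 hours of adulthood compares the same stage while avoiding the nonfeeding moult.

Could 100 μM luciferin saturate the enzyme and hide differences? That is the bath concentration. The enzyme sees only what is swallowed, absorbed and distributed through the tissues, which should be considerably less. Saturation would also push all genotypes towards the same brightness, whereas these slow pumpers give distinct, lower signals. Even partial saturation would only compress the differences, leaving their order intact.

Luciferin and bacteria are swallowed from the same suspension, so light is a reasonable index of feeding. Ninety worms per genotype should resolve these gaps, with the three runs used as replicates for the intervals.

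Both mutants take in less food than wild type, at roughly 60% and 85% of normal by this readout. The ranking is wild type, then the 85% mutant, then the 60% mutant.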